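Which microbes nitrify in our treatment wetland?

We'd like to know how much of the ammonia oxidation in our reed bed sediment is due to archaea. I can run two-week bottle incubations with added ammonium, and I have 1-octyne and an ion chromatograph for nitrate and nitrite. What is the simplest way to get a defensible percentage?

Best answer: Most people would add 4 µM octyne and credit archaea with whatever production remains. That overcredits them in shallow stream sediment slurries, where bacteria multiply despite repeated dosing, so test the inhibitor in your reed bed material.

Quantify bacterial amoA before and after incubation, with and without octyne. No growth in either means you should incubate longer. Growth only without octyne supports the usual percentage, leaving comammox unresolved. Growth and nitrate production under octyne mean you should drop the archaeal claim and report "octyne-resistant nitrification."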